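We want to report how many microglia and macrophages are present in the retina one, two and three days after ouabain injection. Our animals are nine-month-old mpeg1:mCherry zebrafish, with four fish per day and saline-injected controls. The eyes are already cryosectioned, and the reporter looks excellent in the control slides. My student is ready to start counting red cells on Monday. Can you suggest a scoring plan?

Have your student stain for L-plastin and count all intact nuclei surrounded by it, with no requirement for mCherry. The reporter covers essentially every leukocyte in control retina but misses many apparent macrophages on days one to three, so red counts would understate the response however good your controls look. Express the counts per 100 µm along the outer nuclear layer's base. For each day, examine neighbouring sections with Mpx and H&E. If neutrophils are rare and macrophage morphology predominates, report approximate microglia plus macrophages. Otherwise, subtract neutrophils or report total leukocytes.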